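RNA interference is meant to reveal what a gene does by silencing it. In fruit flies, it can produce immobile adults, as can cutting the gene in body cells with CRISPR, although flies inheriting no working copy are normal. Many insults sicken flies, so two artifacts possibly just look alike.

Hospital laboratories stain drops from flagged blood cultures to find microbes. Gram and Wayson stains can both show nothing, yet yeasts grow when the broth is plated. Sparse or clumped cells are possibly absent from the drops examined.

In each case, both tests are open to one kind of failure, so their agreement is worth less than it seems.

**Exercise**

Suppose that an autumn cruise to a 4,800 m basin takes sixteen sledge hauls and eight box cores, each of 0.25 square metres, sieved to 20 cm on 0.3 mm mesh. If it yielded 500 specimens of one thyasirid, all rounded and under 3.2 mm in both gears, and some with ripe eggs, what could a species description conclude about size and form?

**Solution**

The two gears, like the paired tests, can fail together. Small cores resemble the drops of broth, in that scarce things may fall outside them. Finding no large animals in 2 square metres gives a 95% upper density limit of about 3/2, or 1.5 per square metre. Patchiness weakens even that, and neither gear tests deeper mud. Ripeness, like sickness in flies, has more than one explanation: growing animals can breed too. A diagnosis of "minute and rounded" might describe youngsters and suggest the wrong genus.

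These 500 shells would not establish full-grown size or form. Unlike broth, the catch can't be cultured to reveal what was overlooked, so different samples are needed. Examine deep-digging trawls rich in sediment, and link larger shells by larval shell characters or DNA. Meanwhile, report ripe size separately and write: "Shell to 3.2 mm in this material. Larger individuals may have been missed, and full-grown size and form are unconfirmed."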